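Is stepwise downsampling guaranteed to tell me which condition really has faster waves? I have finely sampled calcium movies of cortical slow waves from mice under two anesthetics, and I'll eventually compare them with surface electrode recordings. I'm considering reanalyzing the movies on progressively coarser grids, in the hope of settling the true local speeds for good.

Do run the downsampling, but no, it is not sure to identify the truly faster condition. It shows whether your ranking depends on spacing, and it can bring imaging and electrodes into agreement on that ranking. True speed remains unknown, dose and strain confounds remain, and the coarse versions lose waves and detail.

Without it, you could publish an order that reverses at another pixel size, despite using one grid and pipeline throughout. High planarity wouldn't protect you, since coarsening can produce it. The reversal comes from limited Thy1-GCaMP6f data at 25 Hz, and faster imaging or another estimator might behave differently, so see what yours does.

Start by building a ladder of grids from your native spacing to the electrode pitch. On each, detrend, band-pass at 0.1–5 Hz, z-score, and group upward Hilbert-phase crossings of −π/2 into waves, scaling the clustering parameters with the grid. Get speed from arrival times T as 1/√((∂T/∂x)² + (∂T/∂y)²), and planarity from how well the optical-flow vectors align.

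Next comes the essential figure, which shows speed against spacing for each condition. Add planarity, wave count and interwave interval, and compare with the electrodes only at matched spacing. Remake it using local minima for detection, since detectors can affect conditions unevenly.

Should the gap change along the ladder, simulate plane waves of known speed with your frame rate and each condition's noise, and analyze them identically. If the drift reappears, suspect timing noise and try first a spacing that recovers the speed you put in. If it doesn't, real fine structure becomes the better bet. Don't automatically favor the finest grid, where noise may make waves look slow.

Even a steady ranking says nothing about structure below your pixel size, so record more finely if your main claim hinges on local speed. Publish a steady ranking with its range of spacings, and a shifting one as scale-dependent.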